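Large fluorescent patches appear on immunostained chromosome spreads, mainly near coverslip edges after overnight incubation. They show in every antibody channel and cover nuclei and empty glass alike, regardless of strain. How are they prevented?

These patches are most likely antibody that dried at the coverslip edges, so the fix is to keep the slides wet. Incubate them level at 4°C in a sealed box, raised above wet towels, with about 80 to 100 µl under a 22 × 50 mm coverslip. Sealing the edges with rubber cement or incubating for two hours at room temperature also helps.

Float coverslips off in buffer, wash three times for ten minutes, and never let slides dry between antibody steps.

If patches persist or appear across the whole slide, suspect aggregates and spin the diluted antibodies at top speed in a microfuge for ten minutes. Dried deposits rarely wash off, so image only clean central fields on existing slides.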